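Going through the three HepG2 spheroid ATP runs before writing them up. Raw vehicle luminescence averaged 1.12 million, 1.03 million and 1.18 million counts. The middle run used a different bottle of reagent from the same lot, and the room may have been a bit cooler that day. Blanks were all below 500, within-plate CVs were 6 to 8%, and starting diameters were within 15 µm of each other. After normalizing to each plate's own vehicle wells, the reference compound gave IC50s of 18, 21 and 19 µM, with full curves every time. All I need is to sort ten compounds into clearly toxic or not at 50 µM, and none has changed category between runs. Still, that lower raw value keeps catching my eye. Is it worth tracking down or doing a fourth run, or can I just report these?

I can report these as they are, with no fourth run. The middle run is only about 10% below the average of the other two, which is ordinary variation for raw luminescence. A cooler room or a different bottle could account for it, and normalizing to each plate's own vehicle wells removes that kind of shift.

The results that matter all agree. Reference IC50s span just 18 to 21 µM with full curves, CVs are 6 to 8%, background is negligible, and none of the ten compounds changed category. Finding the cause wouldn't alter any conclusion.

I'll report percent of vehicle ATP at 50 µM as the mean and SD of three independent runs, state the toxicity cutoff, and include the reference IC50s as evidence of reproducibility. The bottle change and possible temperature difference can stay in my notebook.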